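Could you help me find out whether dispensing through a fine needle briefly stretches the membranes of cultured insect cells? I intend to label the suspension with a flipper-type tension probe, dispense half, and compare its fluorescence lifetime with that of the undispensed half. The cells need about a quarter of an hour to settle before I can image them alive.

A quick verdict of "no stretching" could simply mean that the cells recovered while settling. Early fixation retains a lifetime rise in suspended MCF-7 cells and may do so in yours. Check by putting stained cells in normal and half-strength buffer, imaging half of each live and simultaneously fixing the rest. If swelling lengthens the lifetime both ways, fix stained cells within about a minute of dispensing, using 4% paraformaldehyde for 15 minutes at room temperature, and compare with identically fixed, undispensed cells. Otherwise, dispense at the microscope and image live.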